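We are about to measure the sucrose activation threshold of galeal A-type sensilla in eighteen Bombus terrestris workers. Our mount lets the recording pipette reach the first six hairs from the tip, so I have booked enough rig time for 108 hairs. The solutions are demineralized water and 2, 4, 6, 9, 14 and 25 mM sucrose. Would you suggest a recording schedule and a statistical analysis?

Your six reachable hairs include positions 4–6, which fire more to plain water than positions 1–3. Spend your rig time on the first three in every bee.

Water spikes cannot be separated from those of the main sugar neuron, and they do not form a constant background. Even nonstimulating sugars shut them off above about 10 mM, in the middle of your range. If sucrose acts similarly, the difference from the blank equals sugar spikes gained minus water spikes lost. Blank subtraction and an additive position term can therefore both inflate the threshold, while omitting the blank can lower it falsely. Your current design exposes half the recordings to this error.

1. Begin with a pilot, because the positional evidence is narrow. Touch all six hairs with water to verify the quiet ones, and use a lactose series to follow any residual firing. Settle the positions before viewing sucrose responses.
2. In each experimental bee, give hairs 1, 2 and 3 water and then the sucrose series. Rest each hair for three minutes or more between touches.
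3. Use a counting window of 0.1–1.1 seconds from the contact artifact.
4. Assign spikes by their intervals, since waveforms are misleading. Lone spikes and bursts at 5–10 ms intervals belong to the main neuron. A pair less than 2.5 ms apart includes a spike from another neuron, which you should drop.
5. Enter each hair separately in `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Code concentration as a factor and let residual diagnostics guide the error family.
6. Test each level against water, correcting for six comparisons. State the lowest with a significant increase and the level just below.

Expect a value around 10 mM, possibly lower with your close spacing. It will characterize these hairs, and behavioral detection needs its own assay.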